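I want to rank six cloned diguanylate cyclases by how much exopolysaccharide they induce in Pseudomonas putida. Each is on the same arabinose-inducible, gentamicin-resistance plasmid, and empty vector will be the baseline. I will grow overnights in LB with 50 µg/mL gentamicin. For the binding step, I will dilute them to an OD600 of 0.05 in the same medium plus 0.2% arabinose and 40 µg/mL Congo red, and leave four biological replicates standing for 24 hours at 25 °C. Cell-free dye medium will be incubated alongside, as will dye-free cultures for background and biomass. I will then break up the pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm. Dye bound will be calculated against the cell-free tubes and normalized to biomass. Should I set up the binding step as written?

This assay counts any dye missing from the supernatant as dye bound to polysaccharide, so I need to know what else could change that reading. Bacterial pigments and unequal growth are covered by the dye-free cultures. Congo red also binds some proteins and cell surfaces, but the empty vector gives me a reasonable baseline for a ranking.

Could the medium itself remove dye? Congo red carries two sulfonate groups and readily stacks into aggregates, while gentamicin carries several positive charges near neutral pH. My concentrations work out to about 60 micromolar dye and 100 micromolar antibiotic, which is more than enough positive charge to neutralize all the dye. The salt in LB will weaken the attraction, but a multiply charged cation can still bridge dye stacks, and they have 24 undisturbed hours to grow. Any precipitate would then go down with the cells at 14,000 × g.

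The cell-free tubes would correct for this only if the loss were the same everywhere, and I cannot assume that. Growing cultures shift the pH, the usual resistance enzyme modifies gentamicin, and the matrix competes for dye, all to degrees that may differ among strains. If much of the dye fell out of my reference tubes, I would be measuring small differences against a depleted standard. Weak producers could show negative binding, and neighboring cyclases could swap ranks. Four replicates would simply repeat the error.

I am not certain how much would precipitate in LB, but gentamicin contributes little during this step. Growth from an OD600 of 0.05 takes only five or six doublings, so plasmid loss should be modest, although a burdensome cyclase could hasten it. That risk is also easy to measure.

I will keep gentamicin in the overnights, wash the cells, and run the binding step without it, including in the cell-free and dye-free tubes. At harvest I will plate the dispersed dye-free cultures with and without gentamicin, so that a lost plasmid is not mistaken for a weak enzyme.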